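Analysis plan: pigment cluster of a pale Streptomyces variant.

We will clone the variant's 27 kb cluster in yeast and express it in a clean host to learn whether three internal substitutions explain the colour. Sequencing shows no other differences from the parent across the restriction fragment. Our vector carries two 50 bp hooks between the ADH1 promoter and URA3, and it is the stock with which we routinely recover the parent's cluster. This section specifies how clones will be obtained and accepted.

We will use the existing vector unchanged, cutting between its hooks and selecting transformants on 1 mg/ml 5-fluoroorotic acid. Hooks this short can fail at an untried locus, probably through poor recombination. That risk would justify placing 1 kb arms around the entire promoter–URA3 cassette and cutting between promoter and gene. Here, however, these very hooks already recover a fragment with identical boundaries, so rebuilding is unnecessary. We will accept clones that pass PCR at both ends and the middle, give the predicted digest, and carry all three substitutions.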